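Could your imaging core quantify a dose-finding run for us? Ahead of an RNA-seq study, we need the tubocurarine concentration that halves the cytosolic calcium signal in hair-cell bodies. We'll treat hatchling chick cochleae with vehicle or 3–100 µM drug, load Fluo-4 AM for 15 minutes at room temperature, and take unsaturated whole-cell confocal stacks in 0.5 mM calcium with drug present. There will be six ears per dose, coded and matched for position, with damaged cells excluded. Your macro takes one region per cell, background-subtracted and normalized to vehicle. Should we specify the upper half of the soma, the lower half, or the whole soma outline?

The macro reports mean Fluo-4 fluorescence within an outline, and that number is meant to track cytosolic calcium. This requires comparable dye loading, faithful detection, and dye that actually sits in the cytosol throughout the chosen region.

Unsaturated stacks protect detection, while coding, position matching and exclusion of damaged cells deal with selection bias, tonotopic variation and calcium-flooded cells. Tubocurarine blocks transduction channels, but the AM ester enters across the membrane, so channel block should not directly prevent loading. Keeping the drug present prevents recovery during imaging, and six ears per dose help average loading variation.

The location of the dye has not been established. AM esters can also enter organelles and be cleaved there. Brief loading at room temperature reduces this without guaranteeing its absence. Hair cells are strongly polarized, with mitochondria and other membranous compartments crowded beneath the cuticular plate and above the nucleus. Dye trapped there would report organellar calcium, which need not fall in step with the cytosol. An upper region could also collect light from the bundle base.

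Neither subtracting external background nor normalizing to vehicle removes such a contribution. If, for illustration, 30% of the vehicle signal were insensitive to drug, halving the total would require a 71% fall in the responsive part. The chosen dose would then be too high, or the curve might never reach one half. The whole outline dilutes this risk but still includes it.

The lower half lies farther from the transduction channels and contains much of the nucleus. Neither is a serious objection, because the target is a sustained cell-body level, and nuclear calcium largely equilibrates with cytosolic calcium through the pores. Basal organelles exist too, but the largely nuclear volume should make this the cleaner proxy, although that is an anatomical expectation.

Specify the lower half of the soma, drawn by the same rule in every cell and kept clear of the bright supranuclear zone and any discrete puncta.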